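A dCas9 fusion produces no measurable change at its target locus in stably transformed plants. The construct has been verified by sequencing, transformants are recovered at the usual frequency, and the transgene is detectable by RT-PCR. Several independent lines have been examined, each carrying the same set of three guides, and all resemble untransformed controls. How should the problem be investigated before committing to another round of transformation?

First find out whether the fusion protein accumulates and whether the guides work. RT-PCR shows neither, and because all the lines share the same guides, they could all fail for the same reason. I would work in this order, starting the first two steps together.

1. Check the protein. Run a western against Cas9 or the tag, using nuclear extract, a low-percentage gel and a positive control. dCas9 alone is about 160 kDa. Absent or cleaved protein suggests changing the promoter, codon usage, introns or linker. If it is intact but cytoplasmic, put nuclear localisation signals at both ends.

2. Test the guides. Confirm the targets and PAMs in your actual genotype, and that the U6 or U3 promoter suits the species. Then express each guide with active Cas9 in protoplasts and sequence the targets after about 48 hours. Replace any that give no indels when a proven guide does.

3. Review their positions. Activation usually works best within about 200 bp upstream of the transcription start, and repression close to or just downstream of it. Check the start site used in your tissue.

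4. Measure binding. Use ChIP-qPCR in your two best-expressing lines, against an unrelated locus and untransformed plants. No enrichment despite good protein and guides suggests inaccessible chromatin, so retarget to an open region.

5. Test the effector. Try the fusion transiently on a reporter or known responsive locus, with a no-guide control. Failure there calls for a different fusion design or effector.

6. Check the readout. Measure the most direct effect, such as the chromatin mark or transcript, in tissue where the fusion is expressed. Bulk tissue can hide local changes, and methylation may take another generation to build up.

If the fusion binds but does too little, move to SunTag or MS2 recruitment. Transform again once a design works transiently, including a positive-control guide. Keep your best lines, because if only the guides failed, you can test replacements directly in their protoplasts.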